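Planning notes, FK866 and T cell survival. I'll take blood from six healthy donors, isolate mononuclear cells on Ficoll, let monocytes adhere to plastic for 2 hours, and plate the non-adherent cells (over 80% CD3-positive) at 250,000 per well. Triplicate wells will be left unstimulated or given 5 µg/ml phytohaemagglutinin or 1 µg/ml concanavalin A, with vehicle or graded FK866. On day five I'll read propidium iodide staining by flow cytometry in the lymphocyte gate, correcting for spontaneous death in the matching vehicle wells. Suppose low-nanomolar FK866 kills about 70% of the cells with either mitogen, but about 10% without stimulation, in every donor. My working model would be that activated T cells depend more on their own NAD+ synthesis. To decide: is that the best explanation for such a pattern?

FK866 inhibits NAMPT, the rate-limiting enzyme for recycling nicotinamide into NAD+, and low-nanomolar activity fits that target. Activated T cells must expand their NAD+ pool as they grow and divide, while also consuming it faster through enzymes such as PARPs. Resting cells have much lower demand, so selective death is mechanistically reasonable.

One concern is that propidium iodide scoring within a scatter gate works best on uniform cells that stay in that gate. Here, blasts enlarge and dying cells shrink, so a tight resting-lymphocyte gate could distort the percentages. However, turning equal killing into 70% versus 10% would require missing most dead resting cells or heavily misrepresenting the stimulated cultures. A gate that includes blasts and shrunken cells makes this unlikely.

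Another possibility is that the non-T cells, mainly B cells, NK cells and residual monocytes, cause the death. At under a fifth of the starting population, their own loss cannot plausibly supply 70%. They would have to kill most of the T cells specifically when FK866 is present, because lectin-driven killing alone is covered by the matched vehicle wells. Nothing here suggests such an effect, and NAD+ depletion generally dampens effector function.

Greater dependence of activated T cells on their own NAD+ synthesis, specifically NAMPT-mediated salvage, is therefore the best explanation. It concerns survival over five days and does not imply that resting cells never need the pathway. Showing that NAD+ falls before death, and that nicotinamide mononucleotide rescues survival, would confirm the mechanism.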